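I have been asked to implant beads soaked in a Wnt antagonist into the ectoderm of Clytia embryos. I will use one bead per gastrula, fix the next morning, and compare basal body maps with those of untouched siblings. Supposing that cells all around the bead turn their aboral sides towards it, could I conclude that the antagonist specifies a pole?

I would be adding an object as well as an activity, and anything that similar objects do would look specific. It reminds me of a compound that seems to bind one protein domain until plain detergent shifts the melting temperature equally, probably through weak sticking. My bead might distort the epithelium and make an ineffective antagonist look instructive.

For beads that is only a suspicion. But incompletely integrated Clytia grafts can become aboral poles and reorient distant cells, probably through strain or altered adhesion, whereas core polarity knockdowns reverse only aboral neighbours.

I will therefore implant matched beads carrying inactive protein, equally far from the Wnt3 source. Before viewing polarity, I will reconstruct cortical actin in uncompressed embryos and flag protrusions, rosettes and rings of elongated cells. Only poles at flush, unflagged sites, absent from controls, would implicate the antagonist.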